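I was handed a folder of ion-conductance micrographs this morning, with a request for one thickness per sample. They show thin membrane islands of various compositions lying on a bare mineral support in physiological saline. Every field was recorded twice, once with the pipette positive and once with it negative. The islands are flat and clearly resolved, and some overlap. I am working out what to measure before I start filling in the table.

What catches my eye is that island and support probably differ in charge. My heights therefore include a difference in pipette standoff, potentially several nanometres even in saline. Averaging polarities won't remove it, because the gap is largest over nearly neutral surfaces and shrinks with charge of either sign. I'll subtract the scans to map charge contrast, which is almost proportional to that difference. For thickness, I'll measure where an island lies on another of identical composition, so the gaps cancel. Samples without such steps will need atomic force microscopy or modelled standoffs.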